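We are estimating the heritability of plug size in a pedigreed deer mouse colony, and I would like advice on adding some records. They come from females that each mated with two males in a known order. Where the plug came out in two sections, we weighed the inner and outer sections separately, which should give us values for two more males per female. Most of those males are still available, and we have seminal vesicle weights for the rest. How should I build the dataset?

Build it from single matings, because those sections may not each represent one male. In bank voles, the section at the cervix can combine both ejaculates even when the outer one detaches neatly. If that happens in deer mice, you would credit part of one male's trait to another, and so to the wrong family.

Archive the section weights, positions and totals, but code both males' plug masses as missing for those matings. Say how many records this removes. They can still contribute to a retention analysis, flagged as unconfirmed.

Give each surviving male at least a week without mating, pair him with an unmated female, and weigh the whole plug. For the others, consider seminal vesicle mass as a proxy, but first check that it predicts single-mating plug mass in males with both measurements.

The vole evidence is sparse, so it provides neither an adjustment nor a mixing rate for your species. You could check for mixing by feeding one rival carbon-13 lysine and analysing both halves of each section by mass spectrometry, although local shares would not reliably recover individual masses.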